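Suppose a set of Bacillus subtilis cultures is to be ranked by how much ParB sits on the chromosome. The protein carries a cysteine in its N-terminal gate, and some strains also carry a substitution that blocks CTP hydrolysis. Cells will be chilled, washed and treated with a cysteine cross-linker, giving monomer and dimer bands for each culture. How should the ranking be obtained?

Start from what makes a band. A covalent dimer forms when two gate cysteines meet during treatment, so dimer divided by total ParB reflects gate closure in chilled cells. To equal loading, it would need loaded clamps to be closed and closure to depend on loading sites.

The first requirement fails with normal hydrolysis. The dimer is barely detectable even though ParB forms bright foci and is enriched at parS. The second fails with hydrolysis blocked. Dimers are strong and fall only mildly without the strong parS sites, while foci and parS enrichment are weaker than in wild type. The gel therefore reverses the localization ranking.

It follows that occupancy needs its own measurement. Run ChIP-qPCR at parS, flanking DNA and a distant locus, keeping hydrolysis intact wherever the question allows, and cross-check by imaging foci. Both report local enrichment. Hydrolysis mutants spread further, so inspect ChIP-seq peak widths before comparing totals.

In any system, a dimer signal must separate with and without parS, and track ChIP, before it can stand for loading. Here, rank by ChIP and imaging.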